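A short stretch of untranslated RNA precedes the coding message made from an expression plasmid. It may explain why one protein can look scarce beside its relative when both are made from one plasmid, yet equally plentiful when both are moved to another.

Microbiologists meet something similar when grading Brachyspira, a pig gut bacterium, for destruction of red blood cells. Certain isolates seem weak in dilute cultures but, inexplicably, strong in dense ones. In each case a uniform test handicaps one contestant, and replication just reproduces the handicap.

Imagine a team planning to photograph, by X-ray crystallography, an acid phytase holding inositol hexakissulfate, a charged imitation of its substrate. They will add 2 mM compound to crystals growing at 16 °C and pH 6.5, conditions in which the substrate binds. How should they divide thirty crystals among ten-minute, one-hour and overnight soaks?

All thirty would share one acidity, just as the proteins share a plasmid and the bacteria a density. What suits the substrate need not suit its imitation. This one, as it happens, can lose about 99% of its potency between pH 3.0 and 5.5, so every time point could come back blank.

The schedule should wait until inhibition has been measured from pH 6.5 downwards. The team should then move crystals to the most inhibitory pH they can bear, starting with soaks of 10–25 minutes. Both the soak and the protective solution used for freezing need strong buffer, such as 0.6 M glycine at pH 3.0, and almost as much inhibitor as will dissolve, roughly 9 mM.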